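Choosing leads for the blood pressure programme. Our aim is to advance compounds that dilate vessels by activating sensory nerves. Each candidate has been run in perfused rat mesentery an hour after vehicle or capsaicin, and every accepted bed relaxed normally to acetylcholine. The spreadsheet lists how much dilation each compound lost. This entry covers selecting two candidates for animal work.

1. Suspend ranking by lost dilation, because it can promote purely endothelial compounds. CGRP discharged from nerves by capsaicin can remove nearly all stimulated nitric oxide (NO) production within an hour. Compensating prostanoids let such beds pass the acetylcholine check.
2. Establish whether this happens here, since the evidence rests on one laboratory. In parallel beds, isolate NO using 10 µM indomethacin (15 minutes, then maintained) and 70 mM KCl in place of equimolar sodium. Compare 100 nM acetylcholine after capsaicin and vehicle. Confirm muscle responsiveness with an NO donor.
3. Retest candidates at equal phenylephrine tone with 100 µM nitro-L-arginine (at least 45 minutes), so both groups lack NO. Include indomethacin, because prolonged blockade also recruits prostanoids.
4. Rank by percentage relaxation after vehicle minus percentage relaxation after capsaicin under both inhibitors. Mark candidates whose difference vanishes as unresolved, since nerves might act through NO.
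5. Challenge finalists with the antagonist CGRP(8–37), at 300 nM, in fresh beds, so that committing animals never depends on capsaicin alone.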